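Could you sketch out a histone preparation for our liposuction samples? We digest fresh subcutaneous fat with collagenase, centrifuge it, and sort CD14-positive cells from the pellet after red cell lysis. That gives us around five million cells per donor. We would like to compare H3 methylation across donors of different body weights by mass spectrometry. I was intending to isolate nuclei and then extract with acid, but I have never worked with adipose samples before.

Your intended approach is right. The adipose samples that need different handling are mature, floating adipocytes. Their nuclei can be recovered poorly, and they have so little cytoplasm that it pays to homogenize them whole in acid. Your cells come from the pellet, so the adipocytes were left behind at the first spin. You have mainly macrophages and monocytes, for which a nuclear preparation usefully removes cytoplasmic protein.

Work on ice or at 4°C until the drying step.

1. Wash the sorted cells twice in protein-free PBS, spinning at 300 × g for 5 minutes. Count them and reserve a small aliquot.
2. Make a lysis buffer of 10 mM Tris-HCl at pH 8.0, 1 mM KCl, 1.5 mM MgCl₂ and 1 mM DTT. Add fresh protease inhibitors, since these cells are rich in proteases.
3. Use 1 mL per five million cells and rotate for half an hour. Confirm under the microscope that nuclei have been released.
4. Collect the nuclei at 10,000 × g for 10 minutes and remove the liquid.
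5. Disperse them thoroughly in 400 µL of 0.2 M H₂SO₄ and rotate for 2 hours.
6. Centrifuge at 16,000 × g for 10 minutes and move the supernatant to a new tube.
7. Add 133 µL of 100% (w/v) trichloroacetic acid dropwise, giving 25%. Leave for an hour, then repeat the spin.
8. Rinse the precipitate twice with cold acetone, spinning each time. Let it dry and dissolve it in 50 µL of water.
9. Measure the protein and look for intact core histones on a 15% gel. Check recovery with an H3 blot of extract and reserved cells, representing the same cell number in each lane.
10. Submit equal amounts for derivatization and digestion, spreading lighter and heavier donors across batches.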